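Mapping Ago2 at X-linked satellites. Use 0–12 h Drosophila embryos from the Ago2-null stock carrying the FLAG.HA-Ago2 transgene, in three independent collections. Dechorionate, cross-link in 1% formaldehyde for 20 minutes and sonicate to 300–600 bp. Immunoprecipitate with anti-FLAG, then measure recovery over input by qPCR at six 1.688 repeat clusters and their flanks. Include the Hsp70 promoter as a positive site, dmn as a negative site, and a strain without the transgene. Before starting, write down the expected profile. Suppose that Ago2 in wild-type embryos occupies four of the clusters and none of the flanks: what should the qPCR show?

Your prediction depends first on the tagged protein behaving like native Ago2. A tag could impair a chromatin function, but to change the map it would have to abolish or redirect recruitment. FLAG.HA is small, Argonautes generally tolerate N-terminal tags, and the null background removes competition from untagged protein. A modest change in signal strength is much more plausible than a different set of occupied clusters.

The fixative also has to reach the nuclei. Dechorionation leaves the waxy layer around the vitelline membrane, which largely excludes aqueous formaldehyde. I take your cross-linking step to mean the usual embryo fixation, shaken with heptane, so write that into the protocol. Omitting it would weaken every site, including Hsp70. Formaldehyde can also modify the lysines in FLAG, but 1% for 20 minutes normally leaves enough epitope for ChIP, and any loss should affect the sites similarly.

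Finally, sonication limits how sharply you can separate a cluster from its flank. With 300–600 bp fragments, an amplicon within a few hundred bases of bound Ago2 will pick up some signal. This should largely disappear by roughly 1 kb, so it only matters for very close primers. Dividing by input accounts for repeat copy number, provided each primer pair is specific to its cluster.

I would therefore write down enrichment at the four occupied clusters and at Hsp70, relative to both dmn and the same amplicons in the strain without the transgene. The other two clusters and the flanks should sit near background, with at most a shoulder immediately beside an occupied cluster. The strain without the transgene should give low recovery throughout. The four positive clusters need not be equally high, and their absolute percentages of input cannot be predicted from occupancy alone.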